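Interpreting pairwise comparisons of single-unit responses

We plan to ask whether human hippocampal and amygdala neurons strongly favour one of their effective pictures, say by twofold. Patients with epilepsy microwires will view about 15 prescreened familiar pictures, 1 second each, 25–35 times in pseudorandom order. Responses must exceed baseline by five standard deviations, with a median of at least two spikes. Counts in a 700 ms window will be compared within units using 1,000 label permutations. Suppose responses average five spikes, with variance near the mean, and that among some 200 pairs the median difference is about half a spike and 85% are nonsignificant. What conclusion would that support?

Let's imagine we conclude that responses are similar and turn out to be wrong. Could the tests simply have missed twofold preferences? With variance near five and 30 trials per picture, the standard error of a difference is roughly 0.6 spikes. A twofold pair averaging five spikes is 3.3 versus 6.7, nearly six standard errors apart, so we would almost always detect it. Identical responses would give a median absolute difference near 0.4 spikes, close to our 0.5.

Could selection have manufactured the similarity? Our criteria exclude weak responses, and permutations cannot see what was excluded. That matters most in units with higher baselines, where the cutoff may approach five spikes. But these selective neurons are typically quiet, leaving room for three versus six, and nothing excludes five versus ten. Selection therefore limits our claim to effective pictures, which is what we asked about.

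We can conclude that these neurons generally respond with similar strength to their effective pictures, and that twofold preferences are uncommon. Since 15% of pairs are significant, against about 5% expected at the usual threshold, some real differences exist. We shouldn't claim exact equality, or all-or-none responses across all pictures.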